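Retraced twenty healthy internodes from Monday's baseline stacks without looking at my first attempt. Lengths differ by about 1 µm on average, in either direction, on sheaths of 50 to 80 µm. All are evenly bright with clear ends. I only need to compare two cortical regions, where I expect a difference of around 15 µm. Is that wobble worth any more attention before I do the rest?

No, that wobble is fine, and you can go ahead with the rest. A 1 µm difference is only about 1 to 2% of your sheath lengths and one fifteenth of the effect you expect. It goes in both directions, so there is no sign that your tracing has drifted, and it will largely average out. Natural variation between internodes and between animals will matter much more.

Keep the same tracing method and endpoint criteria for both regions, and make the final comparison using each animal's regional means. Save the twenty paired measurements, since they give you a ready-made repeatability statement for your methods.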